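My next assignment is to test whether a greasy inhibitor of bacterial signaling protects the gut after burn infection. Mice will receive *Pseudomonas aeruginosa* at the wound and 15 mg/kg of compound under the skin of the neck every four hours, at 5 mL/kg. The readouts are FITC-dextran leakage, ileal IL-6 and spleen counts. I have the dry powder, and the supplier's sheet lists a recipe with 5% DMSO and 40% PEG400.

I should start with aqueous cyclodextrin and show that it leaves the infection alone before testing the drug. The supplier's recipe is itself antibacterial and anti-inflammatory. With frequent dosing it can roughly halve gut leakage and lower spleen counts, even from a remote site. Comparing against saline would credit my compound with that benefit, while comparing against vehicle could conceal a real effect.

I need 15 mg/kg divided by 5 mL/kg, or 3 mg/mL. I will dissolve hydroxypropyl-β-cyclodextrin in sterile water at 10–20% w/v, stir in the powder, check pH and tonicity, filter once clear, and assay concentration and stability.

Cyclodextrin has to earn its place too. I will run growth curves against plain medium with equal nutrients, watching for any slowing. The deciding check is blank vehicle against equal-volume saline in burned, infected mice, dosed every four hours and assessed with all three readouts. Healthy mice cannot reveal masking. I will accept only shifts that are small beside the expected drug effect, and carry both controls into the main experiment.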